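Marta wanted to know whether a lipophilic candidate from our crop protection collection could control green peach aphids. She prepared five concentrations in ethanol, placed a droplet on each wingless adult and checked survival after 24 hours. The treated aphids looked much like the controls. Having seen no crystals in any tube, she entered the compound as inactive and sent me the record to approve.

I would hold that entry until she has repeated the assay with a trace of nonionic surfactant. An absence of crystals shows that the compound dissolved, but says little about how much entered the aphid. Solvent alone can understate contact potency by an order of magnitude, enough to lose a useful candidate. Poor spreading and uptake on the waxy cuticle are the likely reasons.

She should bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute that a hundredfold in ethanol. The resulting 0.01% vehicle serves for dissolving the compound, making every dilution and treating the controls. Her doses should stay as they were, with a plain ethanol series and its own control alongside. Control deaths need to remain under 10%.

If aphids die only when the compound comes with Tween-80, formulation was the obstacle. If neither series works, she can turn to other adjuvants, other solvents or larger doses. Support for this recipe comes mainly from psyllids, so the paired series also checks its benefit and safety in aphids.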